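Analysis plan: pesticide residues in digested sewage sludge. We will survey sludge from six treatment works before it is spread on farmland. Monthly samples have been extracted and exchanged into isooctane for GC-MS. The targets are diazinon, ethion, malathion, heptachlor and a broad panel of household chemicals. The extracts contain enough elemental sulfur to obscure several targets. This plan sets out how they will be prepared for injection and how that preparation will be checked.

Most analysts would first try tetrabutylammonium sulfite, because EPA Method 3660B lists all four pesticides as vulnerable to copper. That warning, however, applies to fine powder. With coarse, activated, thoroughly rinsed granules, losses from solvent should be only a tenth to a fifth, even after a night in the cold. Sulfite gives similar typical recovery, but takes more labor and can roughly halve a minority of compounds. We will therefore use granules.

**Preparation.** We will buy high-purity copper of 10–40 mesh, about 0.4–2 mm, and will not accept powder as a substitute. After activation with concentrated hydrochloric acid, it will receive three rinses of ultrapure water, three of methanol and finally three of dichloromethane.

**Treatment.** Each extract will receive about half a teaspoon at a time until the latest addition keeps its color. Vials will be refrigerated overnight and given more copper if further discoloration develops. Low surface area probably explains the mildness, but rinsing and cold may contribute, so neither will be skipped.

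**Recovery.** Triplicate treated and untreated standards will be prepared at 1 ng/µL in isooctane, with internal standard (IS) added after cleanup.

Recovery (%) = 100 × (analyte/IS, treated) ÷ (analyte/IS, untreated).

We will report each compound, the median and the 10th percentile, because a good median can conceal a few serious losses. A treated blank will reveal phthalate and adipate contamination. Recoveries well under 80% for the four pesticides will prompt a review of grain size, residual acid and copper dose before any change of method.

**Confirmation in sludge.** Our expectations rest on narrow evidence from solvent and may not hold in sludge or at much lower concentrations. Before processing the survey, we will treat a spiked sludge extract and calculate recovery after subtracting the native amount. We will also require the sulfur peak at m/z 64 and 256 to be absent.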